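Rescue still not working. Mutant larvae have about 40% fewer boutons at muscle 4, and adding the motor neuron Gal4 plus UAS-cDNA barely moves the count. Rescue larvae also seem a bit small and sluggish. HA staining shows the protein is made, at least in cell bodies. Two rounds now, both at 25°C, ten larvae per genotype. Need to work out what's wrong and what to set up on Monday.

My best bet is overexpression toxicity, since the rescue larvae are small and sluggish. On Monday I'll set up:

- The rescue at 18°C and 25°C, with wild type and mutants carrying Gal4 or UAS alone at both. Better rescue when cooler would implicate dose.
- Driver plus cDNA in wild type, where bouton loss relative to driver alone would confirm toxicity.
- Muscle (24B) and ubiquitous (da) rescues, in case the gene is needed elsewhere.
- Mutant over deficiency, where normal counts would suggest a second hit.

I'll match larval density, count blind and normalize to muscle area, since smaller larvae could mask rescue. Meanwhile, I'll check HA at HRP-labeled terminals. If it should be there but isn't, I'll suspect the tag or isoform. If Gal4 alone makes the mutants sicker, I'll try another driver, since the insertion may disrupt its host gene. My fallback is a genomic rescue construct.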